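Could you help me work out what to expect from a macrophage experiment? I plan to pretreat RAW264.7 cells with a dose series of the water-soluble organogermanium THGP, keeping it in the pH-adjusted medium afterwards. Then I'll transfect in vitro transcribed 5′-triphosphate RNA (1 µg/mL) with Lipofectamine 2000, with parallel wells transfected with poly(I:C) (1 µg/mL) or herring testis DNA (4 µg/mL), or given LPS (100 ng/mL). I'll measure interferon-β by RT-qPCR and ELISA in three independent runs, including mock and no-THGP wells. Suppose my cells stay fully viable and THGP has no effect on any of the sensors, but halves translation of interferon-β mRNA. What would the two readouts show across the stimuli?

RT-qPCR reports transcript abundance, whereas ELISA reports protein that has been translated, secreted and accumulated. Triphosphate RNA acts through RIG-I, transfected poly(I:C) largely through MDA5, DNA through cGAS and STING, and LPS through TLR4. All produce the same interferon-β message, so a translation defect lies downstream of every route.

The main complication is feedback. Secreted interferon induces IRF7 and several sensors, so halving it could secondarily lower transcription, particularly for the RNA stimuli. However, RAW264.7 cells mount their initial response through existing IRF3, and a twofold change in interferon should alter that little at roughly four to six hours. Overnight samples could show some extra decline.

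The expected result is therefore essentially unchanged interferon-β mRNA with about half the secreted protein for all four stimuli, at the THGP dose that halves translation, with smaller reductions at less effective doses. Absolute yields will differ between stimuli, so each should be compared with its own no-THGP wells. Mock wells should stay near background, and a weak LPS response must be sufficiently above the ELISA limit for halving to be visible. This uniform fall in protein per transcript would distinguish the effect from sensor inhibition, which would lower both readouts for particular stimuli.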